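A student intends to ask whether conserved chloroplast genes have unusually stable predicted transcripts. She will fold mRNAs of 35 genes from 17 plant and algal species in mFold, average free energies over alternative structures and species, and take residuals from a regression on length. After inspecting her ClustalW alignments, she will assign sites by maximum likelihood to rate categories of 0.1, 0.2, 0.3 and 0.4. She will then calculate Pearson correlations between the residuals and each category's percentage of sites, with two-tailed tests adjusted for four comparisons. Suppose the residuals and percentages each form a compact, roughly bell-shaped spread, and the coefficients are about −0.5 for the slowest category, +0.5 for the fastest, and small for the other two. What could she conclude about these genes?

Let's start with what the axes mean. A negative residual says that a transcript is predicted to fold more stably than its length suggests. A negative correlation with slow sites and a positive one with fast sites therefore both link conservation to greater predicted stability. With no relationship, we would expect coefficients near zero, give or take roughly 0.17.

Could a few odd genes produce 0.5? Among 35 points, they would need to sit well away from the rest to supply that much covariance. Both variables have compact, bell-shaped spreads, so we lack the extreme points needed. A coefficient of 0.5 gives t of about 3.3 on 33 degrees of freedom, or p near 0.002, which is about 0.01 after adjustment.

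Next we ask what mFold responds to. It scores pairing and stacking, so GC-rich sequences generally fold more stably, and conserved proteins could favour GC-richer codons. That could explain much of the association, but the transcripts would still have greater predicted stability, which is what she asked. We would need composition-matched shuffles only to go further and argue for structure beyond what composition supplies.

She can conclude that, among these 35 genes, the more conserved ones tend to have more stable predicted transcripts for their length. The association is moderate and significant, accounting for about a quarter of the residual variance. Because the percentages sum to 100, we should read the two correlations as two views of one trend. It concerns predicted folding, and does not establish longer transcript lifetimes or selection on RNA structure.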